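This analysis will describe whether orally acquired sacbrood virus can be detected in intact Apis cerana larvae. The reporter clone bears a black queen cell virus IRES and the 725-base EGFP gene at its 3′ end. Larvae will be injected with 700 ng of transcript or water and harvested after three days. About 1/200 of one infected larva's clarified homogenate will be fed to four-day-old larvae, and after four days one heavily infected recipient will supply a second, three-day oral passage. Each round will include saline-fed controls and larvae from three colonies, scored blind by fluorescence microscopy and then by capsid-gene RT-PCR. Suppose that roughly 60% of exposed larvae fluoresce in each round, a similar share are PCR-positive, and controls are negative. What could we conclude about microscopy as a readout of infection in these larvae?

Fluorescence reports expression of the insert, whereas capsid RT-PCR detects viral RNA whether or not the insert is present. The two could diverge because EGFP is of no use to the virus, and deletion variants may gain ground during passage. Using a single donor for each round could also let such a variant take over by chance.

To undermine microscopy, however, deletion would have to leave a substantial share of infected larvae dark. If half had lost detectable expression, 60% PCR positivity would be accompanied by only about 30% fluorescence, and the gap would probably widen with passage. Here the proportions remain similar through both oral rounds. Deleted genomes may exist within glowing larvae, but they are evidently not causing many infections to be missed.

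Matching totals could also arise if autofluorescence supplied false positives while PCR detected leftover inoculum. The negative controls and blind scoring argue against ordinary background fluorescence. Carryover is also a poor explanation, since each transfer uses only a small fraction of one larva. Two transfers at 1/200 would dilute the original material roughly 40,000-fold, so undiminished detection strongly indicates replication.

The reasonable conclusion is that microscopy detects orally acquired infection with this reporter virus in intact larvae, and gives about the same prevalence as RT-PCR over two oral passages at three to four days. Cross-tabulating the existing results by larva would establish how well it classifies individuals. The conclusion does not extend to earlier stages of infection or to reporter stability over longer passage.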